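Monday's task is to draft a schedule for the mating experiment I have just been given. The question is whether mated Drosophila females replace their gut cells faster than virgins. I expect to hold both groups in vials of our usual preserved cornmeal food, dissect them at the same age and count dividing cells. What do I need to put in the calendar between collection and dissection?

The virgins set my baseline, so their housing needs attention. I would be tempted to trust the preservatives, but on one facility's preserved cornmeal, malt and syrup food, vials of virgin females repeatedly grow a mucous film. It probably pushes renewal up, which could make a real mating effect look small.

So every day gets an entry: look at the food in several vials per group and write down which have film. I must use my real density, temperature and transfer interval, for the full duration.

Clean surfaces mean I keep our recipe. Film means I run both groups on usual food alongside food with the preservative Nipagin doubled to 3 g per litre of water, with solvent matched. That recipe is usable, though not proven better. I would score film, divisions, survival and egg laying by vial, and compare divisions in clean mated vials across foods to catch effects of Nipagin itself.

If film and virgin divisions both drop without side effects, I will switch both groups. The daily inspections go in the calendar now.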